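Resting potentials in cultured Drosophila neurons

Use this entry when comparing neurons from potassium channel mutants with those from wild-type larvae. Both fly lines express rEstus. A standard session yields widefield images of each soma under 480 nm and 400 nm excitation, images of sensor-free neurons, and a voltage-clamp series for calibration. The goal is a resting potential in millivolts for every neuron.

1. Select only the thin surface rim visible at 480 nm. Dark interiors can conceal voltage-insensitive sensor that glows at 400 nm, making whole somata read variably too depolarized. Sensor-free neurons cannot supply a correction for it.
2. Delete segments touching internal 400 nm spots, whose light spills outward.
3. Calculate background-subtracted F480/F400 from the same remaining pixels in both images. Treat clamped neurons identically so that their calibration applies.
4. Try a wider rim, and keep it narrow if the ratio falls. Support for this practice is qualitative and comes from HEK293T cells, so inspect both channels in flies.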